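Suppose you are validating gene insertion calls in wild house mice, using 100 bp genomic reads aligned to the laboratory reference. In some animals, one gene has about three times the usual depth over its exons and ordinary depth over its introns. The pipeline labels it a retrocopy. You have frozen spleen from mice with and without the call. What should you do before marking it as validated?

**Problem.** Copies that retain their introns can also give exon-only excess in short reads, possibly because the introns are too divergent to align. Whether this happens in mice is not established, so check the structure directly.

**Action.**

1. Obtain long genomic reads from the same mice that gave the call, since animals might carry different mixtures of copies. Include mice without the call, which may hold duplicates of their own.
2. Align the reads with NGM-LR or BLASR.
3. Align them separately with the splice-aware aligner GMAP. Standard genomic alignment can miss a real retrocopy that this pass recovers. Expect GMAP to leave most ordinary genomic reads unmapped, and keep both alignments.
4. Scale genomic depth by each animal's genome-wide mean, compare the groups across the gene, and look for directly joined exons.

**Resolution.** Excess over both introns and exons means intron-containing copies. Excess confined to directly joined exons validates the retrocopy. Intron excess together with direct joins means a mixture. If long reads are unavailable or inconclusive, change the call to "amplified exons."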